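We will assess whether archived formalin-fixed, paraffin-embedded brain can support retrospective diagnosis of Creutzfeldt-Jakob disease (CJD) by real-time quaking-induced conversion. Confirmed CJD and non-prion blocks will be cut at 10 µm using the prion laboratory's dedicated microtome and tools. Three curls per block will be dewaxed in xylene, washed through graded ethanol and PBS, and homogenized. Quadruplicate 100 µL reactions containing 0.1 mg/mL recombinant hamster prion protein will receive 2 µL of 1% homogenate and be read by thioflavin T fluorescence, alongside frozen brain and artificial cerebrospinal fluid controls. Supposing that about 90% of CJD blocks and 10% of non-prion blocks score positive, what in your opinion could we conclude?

This assay was developed on cerebrospinal fluid and unfixed brain. It relies on accessible seeds, a matrix that does not itself nucleate the substrate, and samples that never touch one another. Fixation and any formic acid treatment reduce seeding, but 90% positivity suggests that enough usually survives. Residual wax or solvent could promote spontaneous aggregation, although washing and dilution should limit this.

Sample separation is the weaker assumption. Every control block passes through equipment used for prion tissue, and prions adhere to steel and resist ordinary cleaning. Three curls weigh roughly a few milligrams, and each well receives 20 µg. If fixed CJD tissue retains roughly a thousand seeding doses per 20 µg, a stray fragment of a few micrograms could turn a control positive. Frozen brain and artificial fluid bypass the microtome, so they cannot reveal this.

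The result would support survival of seeding activity in most CJD blocks, but it would not establish 90% specificity or justify diagnosing individual cases. Carryover is the leading suspect for the positive controls. Recut them on a prion-naive microtome with fresh blades, tools and solvents, and process blank paraffin cut between CJD blocks. Controls that turn negative would implicate sectioning, whereas persistent positives would suggest earlier contamination, matrix effects or misclassification.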